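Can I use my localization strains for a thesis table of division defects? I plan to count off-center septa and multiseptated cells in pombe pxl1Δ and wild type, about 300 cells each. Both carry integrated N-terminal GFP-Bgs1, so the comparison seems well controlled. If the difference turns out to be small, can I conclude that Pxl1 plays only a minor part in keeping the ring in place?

Make the table from strains with untagged Bgs1, using Calcofluor White to see septa. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, so sharing it with wild type does not cancel its effect. Without the tag, expect about a third of mutant septa to sit over 10% of cell length off center, versus essentially none in wild type.

If you can only use the tagged pair, name that background and say the true defect is very likely larger. Do not call Pxl1's role minor on that evidence.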